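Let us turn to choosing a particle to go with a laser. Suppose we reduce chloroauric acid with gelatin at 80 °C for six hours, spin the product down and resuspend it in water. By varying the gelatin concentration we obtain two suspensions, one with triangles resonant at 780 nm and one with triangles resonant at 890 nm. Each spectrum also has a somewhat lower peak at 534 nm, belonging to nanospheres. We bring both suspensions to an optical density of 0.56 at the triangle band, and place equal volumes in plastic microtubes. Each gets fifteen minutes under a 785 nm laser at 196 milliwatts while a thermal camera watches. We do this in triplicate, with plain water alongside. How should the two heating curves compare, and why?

We begin with what makes the water warm. The particles absorb light and release nearly all of that energy as heat, so what counts is their absorption at 785 nm. We matched the suspensions at their own peaks, which does not match them at the laser wavelength.

For the 780 nm triangles, the laser sits almost exactly on the peak, so the optical density it meets is about 0.56. Over a path equal to that of our cuvette, this removes about 72% of the beam. For the 890 nm triangles, the laser falls on the flank of the band. These bands are broad, so plenty of extinction remains. If we take a rough value of 0.3–0.4, the suspension removes about 50–60% of the beam. Larger triangles also tend to scatter a greater share of the light, which would widen the difference in heating a little.

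We might wonder whether the nanospheres could even things out, since their peak is nearly as high. But it lies about 250 nm from the laser line, and dispersed gold spheres absorb very weakly at 785 nm. They add little heat to either tube. Water also absorbs weakly here, and our blank shows how much it and the plastic contribute.

Because the volumes and tubes are the same, both samples have essentially the same heat capacity and lose heat in the same way. Each curve should climb quickly over the first few minutes and then flatten as losses approach the heat input.

We therefore expect two curves of similar shape, with the 780 nm suspension rising faster and levelling off at a higher temperature because its resonance matches the laser. The 890 nm suspension should warm substantially but less, while plain water barely warms.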